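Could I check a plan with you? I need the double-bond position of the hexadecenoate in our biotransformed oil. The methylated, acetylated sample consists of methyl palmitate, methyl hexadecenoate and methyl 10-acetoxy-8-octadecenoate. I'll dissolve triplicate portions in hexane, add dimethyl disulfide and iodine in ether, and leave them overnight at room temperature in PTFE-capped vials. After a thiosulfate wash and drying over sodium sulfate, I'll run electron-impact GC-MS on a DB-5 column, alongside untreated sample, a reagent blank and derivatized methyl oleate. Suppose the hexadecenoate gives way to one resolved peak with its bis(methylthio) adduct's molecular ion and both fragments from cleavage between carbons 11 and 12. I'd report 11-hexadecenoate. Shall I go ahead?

Let's start with what the spectrum should show. Dimethyl disulfide puts a methylthio group on each carbon of the original double bond, and electron impact breaks the bond between them. For methyl 11-hexadecenoate, we expect a molecular ion at m/z 362, an ester-end fragment at 245 and a methyl-end fragment at 117. Loss of methanol from 245 should also give 213. The common 9-isomer would give 217 and 145, so we could readily tell them apart.

Could the acetoxy ester mislead us? It is an allylic acetate, so it might undergo substitution with these reagents or lose acetic acid in the injector, giving extra peaks. That would matter if we were locating its double bond. But those products keep an eighteen-carbon chain, and there is no plausible route under these conditions to a sixteen-carbon adduct. A stray fragment might coincide, but we are asking for the molecular ion and both complementary fragments in one resolved peak, along with loss of the starting hexadecenoate. Methyl palmitate has no double bond and should pass through unchanged.

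We might also wonder whether iodine moves the double bond before it is trapped. At room temperature, addition to an isolated double bond should preserve its position, and appreciable migration would tend to give several fragment pairs. The methyl oleate checks this, since it should give 390, 217 and 173. The untreated sample lets us judge conversion, and the blank covers reagent peaks. These fragments cannot tell us whether the bond was cis or trans, but the proposed name claims only its position.

None of these risks looks large enough to justify a change, so we should go ahead as planned. If the peak and ions appear as described, we can report 11-hexadecenoate with high confidence.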